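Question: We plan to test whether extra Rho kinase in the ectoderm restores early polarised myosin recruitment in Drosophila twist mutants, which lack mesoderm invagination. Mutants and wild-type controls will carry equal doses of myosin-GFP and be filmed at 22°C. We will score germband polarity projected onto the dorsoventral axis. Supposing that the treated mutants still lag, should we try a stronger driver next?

Best answer: A dimmer reporter in the mutants would be most people's first suspect, but your doses are equal.

I would look instead at whether your score measures only one thing. When a second property also raises a score, whichever group has more of it wins undeservedly. Neuroscientists meet this when ranking neuron pairs by mutual information to find excitatory synapses. The score also rises when one cell's firing predicts the other's silence, so unconnected pairs reach the top.

Your second property is alignment, and controls may have more of it. A 30° misalignment halves a projected score. You could therefore be trying to rescue recruitment that was never defective, and a stronger driver wouldn't bring back the missing invagination.

The mesoderm's pull can rotate myosin-rich junctions towards the dorsoventral axis, lifting the score without adding myosin. Not every lab finds this, so test it in the same movies before making new crosses. Fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's junction intensities and angles. Take A = √(a² + b²) per cell, and only then average. Compare A and dA/dt across controls, treated mutants and untreated mutants, and plot the enriched junctions' orientation separately. Try the stronger driver only if a deficit remains in these unprojected measures.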